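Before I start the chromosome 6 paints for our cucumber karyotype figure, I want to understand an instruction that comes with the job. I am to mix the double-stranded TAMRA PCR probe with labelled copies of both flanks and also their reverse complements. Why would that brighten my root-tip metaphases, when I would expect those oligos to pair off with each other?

They do pair in solution, but too little to cancel the gain. Four secondaries paint cucumber mitotic chromosomes more brightly than two, roughly matching single-stranded probes with two. My probe's two strands offer four distinct flank sequences, which stay accessible after hybridization, so the complements recruit extra dye. Some of the gain may also come from having more labelled oligo, or from the added pair binding better. Either way, I will keep the probe double-stranded, denature it with all four secondaries, each labelled at both ends, and hybridize overnight at 37 °C.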